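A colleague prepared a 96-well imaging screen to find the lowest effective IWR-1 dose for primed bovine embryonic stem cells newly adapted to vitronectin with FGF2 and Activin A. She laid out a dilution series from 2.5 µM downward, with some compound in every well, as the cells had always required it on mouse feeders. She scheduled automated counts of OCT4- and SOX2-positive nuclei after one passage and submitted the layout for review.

Add wells with no IWR-1, and repeat the whole series with 3 µM CHIR99021 to activate WNT. The present layout assumes that some inhibitor is necessary. If none is, every dose will pass and the lowest will be wrongly credited with protecting the cells.

That outcome is plausible because IWR-1 seems to oppose WNT from feeders, which are now gone. In this feeder-free system, both markers can last at least four passages without it.

Carry two adapted lines for four to five passages before imaging, since one passage could miss a slow decline. Include withdrawal on feeders as a positive control, excluding mouse nuclei from the counts. Read the zero and 2.5 µM wells first. Expect markers to persist in both without agonist, disappear with agonist alone, and survive when both compounds are present. That pattern means the cells respond to WNT but ordinarily encounter too little to matter.

Reports from other groups are inconsistent, so let these wells decide, and retain IWR-1 if untreated cells lose markers. Permanent removal also requires checks of karyotype, differentiation and extended culture.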